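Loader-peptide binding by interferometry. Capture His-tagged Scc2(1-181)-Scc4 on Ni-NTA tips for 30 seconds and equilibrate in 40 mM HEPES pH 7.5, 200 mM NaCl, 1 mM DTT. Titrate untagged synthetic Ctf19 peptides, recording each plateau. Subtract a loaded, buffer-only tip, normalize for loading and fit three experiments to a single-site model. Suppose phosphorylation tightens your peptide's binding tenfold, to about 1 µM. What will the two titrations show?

A dissociation constant of 1 µM for the phosphopeptide implies about 10 µM for the unmodified form. At equilibrium, each response should follow Rmax × [peptide]/(Kd + [peptide]), provided that it reflects binding to the protein.

The nickel surface could itself bind peptide, and a loaded, buffer-only reference would not subtract that signal. To distort the comparison, such binding would have to rival the specific response at micromolar concentrations. These peptides lack a His tag, scattered histidines generally bind weakly, and Ni-NTA has little affinity for phosphate compared with the iron or gallium chelates used to enrich phosphopeptides. The 200 mM NaCl also suppresses electrostatic adsorption. Substantial interference is therefore unlikely, and an unloaded tip at the highest peptide concentration would check it.

DTT can reduce nickel and weaken capture, but 1 mM is generally tolerated over a short experiment. Gradual protein loss also occurs on the loaded reference, so subtraction should remove most of that drift.

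Signal size is the remaining consideration. A peptide of roughly 1 to 3 kDa binding a complex of about 90 kDa gives only a few percent of the loading response at most, perhaps hundredths of a nanometre. That requires adequate loading and a quiet baseline, but reference-subtracted plateaus can resolve it, and a small amplitude does not shift the midpoint.

The titrations should therefore give two saturable curves, with the phosphopeptide's midpoint near 1 µM and the unmodified peptide's near 10 µM, one log unit apart. Occupancies will be about 50% and 9% at 1 µM, 91% and 50% at 10 µM, and 99% and 91% at 100 µM. The normalized maxima should be similar, since phosphate adds little mass. A range of roughly 0.1 to 100 µM will define both curves.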